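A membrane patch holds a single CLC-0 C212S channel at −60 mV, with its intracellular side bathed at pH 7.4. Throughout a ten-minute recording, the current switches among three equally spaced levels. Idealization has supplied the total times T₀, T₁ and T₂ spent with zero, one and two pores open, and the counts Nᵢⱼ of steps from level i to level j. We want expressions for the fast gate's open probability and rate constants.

The standard calculation assigns all zero-current time to fast gating, which fails when the slow gate also closes. That happens frequently in Y512A, where brief slow closures mimic fast ones and zero-current events beyond about five fast closed-time constants, roughly 50 ms, must be excluded. This channel, however, is C212S, whose slow gate essentially stays open at this voltage and pH. We can use the whole record.

Two independent pores contribute a total pore-time of 2(T₀ + T₁ + T₂). Level 1 has one open pore and level 2 has two, so open pore-time is T₁ + 2T₂. Dividing gives Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

By the same reasoning, closed pore-time is 2T₀ + T₁. Each closed pore opens at rate α, so the expected number of openings is α(2T₀ + T₁). Equating this with the observed count gives α = (N₀₁ + N₁₂)/(2T₀ + T₁). Closings arise from open pore-time, giving β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Apply these directly, correcting for missed events if dwells approach the dead time. As usual, confirm the occupancies that independence predicts, which are (1−Po)², 2Po(1−Po) and Po².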